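A step meant to remove unwanted material can take the target with it.

Tiny cell-derived vesicles loaded with fluorescent cargo are often spun to remove unloaded cargo. In small preparations nearly all the signal can vanish, probably because few vesicles are recovered, and a working carrier looks useless.

Soil minerals separated in a dense salt solution are often rinsed before carbon analysis. Carbon leaves too, probably as particles disperse and organic matter dissolves, so the minerals appear to store less than they do.

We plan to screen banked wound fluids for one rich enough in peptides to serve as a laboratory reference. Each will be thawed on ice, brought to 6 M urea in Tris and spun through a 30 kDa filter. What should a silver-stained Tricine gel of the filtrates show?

This plan also measures only what survives a cleanup, so any target in the discard will look absent.

| Case | Meant to go | Also lost |
|---|---|---|
| Vesicles | Free cargo | Loaded cargo |
| Soil | Salt | Carbon |
| Wound fluid | Large proteins | Peptides, probably bound to protein or membrane |

Expect few bands, even from good candidates, because urea alone recovers these peptides poorly. The other cleanups can be skipped, but this one is needed, so change the buffer. Incubate fresh aliquots for 30 minutes in urea containing 0.05% RapiGest surfactant or 0.1% trifluoroacetic acid, then filter. Either gives more bands and more mass spectrometry identifications. Re-extract this way before rejecting any fluid.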